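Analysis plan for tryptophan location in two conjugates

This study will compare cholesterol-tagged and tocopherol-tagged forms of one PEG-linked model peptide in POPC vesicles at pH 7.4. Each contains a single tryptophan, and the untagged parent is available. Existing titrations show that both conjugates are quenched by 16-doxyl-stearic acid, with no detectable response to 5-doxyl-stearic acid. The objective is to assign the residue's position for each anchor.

No depth will be computed from these titrations, because snorkeling of the 16-doxyl group may let it quench surface tryptophan. As this mechanism is unconfirmed, incorporation of both probes will be verified.

The primary outcome will be the acrylamide quenching constant Ksv in vesicles divided by that in buffer. Using 290 nm excitation, we will fit I₀/I = 1 + Ksv[Q], with I₀ and I denoting intensities without and with acrylamide at concentration [Q]. The parent peptide will control for decreases unrelated to anchoring. Emission maximum and intensity will be secondary outcomes.

Because unbound material appears exposed, any assignment will require independent proof of binding. The di-8-ANEPPS excitation ratio (455/525 nm, emission 670 nm), normalized to its peptide-free value, will be fitted to 1 + A[P]/(Kd + [P]) for peptide concentration [P], amplitude A and apparent dissociation constant Kd.

Bound conjugates retaining roughly 60% or more of Ksv without a blue shift will be classified as having surface tryptophan. Burial will require strong protection and matching spectral changes. Other combinations will be reported as unresolved.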